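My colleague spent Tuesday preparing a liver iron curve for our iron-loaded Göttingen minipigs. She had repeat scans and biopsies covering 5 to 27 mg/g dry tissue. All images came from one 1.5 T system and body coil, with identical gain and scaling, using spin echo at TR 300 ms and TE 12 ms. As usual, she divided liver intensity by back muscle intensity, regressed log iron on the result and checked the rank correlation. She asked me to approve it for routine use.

Before approving it, I would refit without the muscle. Dividing protects against shifts in scanner scale, which her fixed protocol should already prevent, and it makes each estimate depend on a second variable tissue. For short TR and concentrations under about 34 mg/g, that can be a losing trade. At TR 1200 ms the ratio might come out narrowly ahead.

She should take S as the mean of a roughly 10 × 10 mm patch of uniform central liver, away from vessels and artifacts. The model is ln(iron) = a + b × S, with pig as a random effect and signal-dependent residual variance. Exponentiating the fitted value gives iron.

Her rank correlation cannot settle the choice, because two measures can order animals identically yet differ in precision. She should hold out each pig entirely, plot percentage departures from biopsy for both models, and retain muscle only if it reduces them. The size of any improvement is poorly established.

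Routine use also requires phantom checks, since a curve based on raw intensity fails when gain, scaling, coil or scanner changes.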